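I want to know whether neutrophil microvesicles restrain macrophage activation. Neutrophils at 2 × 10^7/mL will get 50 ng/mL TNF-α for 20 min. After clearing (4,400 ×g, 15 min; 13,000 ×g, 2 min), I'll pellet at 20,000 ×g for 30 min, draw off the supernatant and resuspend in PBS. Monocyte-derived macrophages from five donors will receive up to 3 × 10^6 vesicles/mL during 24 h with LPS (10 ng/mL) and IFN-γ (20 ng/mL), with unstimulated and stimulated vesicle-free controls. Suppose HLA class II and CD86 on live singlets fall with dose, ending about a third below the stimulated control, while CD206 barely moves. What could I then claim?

The pellet is not washed, so some of the TNF-α used on the neutrophils will reach the macrophages, and its amount will rise with vesicle dose. Could that produce the trend? If roughly 10 to 20 μL of supernatant stays behind, it holds 0.5 to 1 ng of TNF-α. Spread over a millilitre or more of culture, that gives about 1 ng/mL at most. Macrophages given LPS and IFN-γ typically make several ng/mL or more of their own within hours, including in the stimulated control. The carryover would be a modest addition to a cytokine that is already abundant, arriving together with much stronger stimuli, so it is an implausible cause of a one-third fall in both markers.

Gating on live singlets keeps dead cells and clumps from distorting the fluorescence, and comparing each donor with their own stimulated control handles differences in baseline. The flat CD206 gives no sign of a switch to an alternatively activated state, and it also argues against a general loss of surface staining.

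Provided the trend holds across the five donors, I could claim that microvesicle preparations from TNF-α-stimulated neutrophils dose-dependently restrain LPS/IFN-γ activation of human macrophages, as measured by HLA class II and CD86. Both end about a third lower at 3 × 10^6 vesicles/mL after 24 h, with no accompanying induction of CD206.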